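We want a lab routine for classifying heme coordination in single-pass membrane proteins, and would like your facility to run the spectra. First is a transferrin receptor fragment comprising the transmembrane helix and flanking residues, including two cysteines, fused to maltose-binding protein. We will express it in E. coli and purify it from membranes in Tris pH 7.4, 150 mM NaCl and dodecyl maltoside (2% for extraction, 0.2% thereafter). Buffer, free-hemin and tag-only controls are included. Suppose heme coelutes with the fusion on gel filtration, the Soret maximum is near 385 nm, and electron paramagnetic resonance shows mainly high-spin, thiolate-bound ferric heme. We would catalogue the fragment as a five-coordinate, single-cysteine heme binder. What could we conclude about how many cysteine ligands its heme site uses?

The first concern is whether the signal belongs to the fragment. Hemin partitions into detergent micelles and can absorb near 385 nm, so coelution and the Soret band are weak evidence alone. However, the free-hemin and tag-only controls address this, and neither the buffer nor mature maltose-binding protein supplies a thiol. A high-spin thiolate signal would thus reasonably indicate one cysteine ligand on most of the ferric heme in the sample.

The harder question is whether the site survives its journey from the membrane. Transferrin receptor is a dimer, so a site could use one cysteine from each of two neighbouring helices. The fragment lacks the dimerizing ectodomain, and extraction in 2% dodecyl maltoside could separate weakly associated helices. Even 0.2% is roughly twenty times the critical micelle concentration and could keep them apart. A heme originally held by two cysteines could then lose one, remain bound to the other, and give exactly the proposed results.

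Nothing in the plan excludes this. The controls contain no fragment, and gel filtration cannot readily establish subunit number when detergent contributes to size. Cysteine substitutions would not settle it either, since one essential position could supply either one ligand or two across a dimer. The same ambiguity would recur with other single-pass proteins, potentially biasing the whole catalogue.

The supportable conclusion is one cysteine ligand in the predominant detergent-solubilized species, with the number in the membrane undetermined. Before assigning a class, I would repeat both spectra on fragment reconstituted into lipid bilayers with enough copies to associate. Conversion to low-spin heme with a split Soret near 370 and 450 nm would point to two thiolates, whereas a persistent high-spin thiolate signal would strengthen the single-cysteine assignment. I recommend running the spectra with that comparison included.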